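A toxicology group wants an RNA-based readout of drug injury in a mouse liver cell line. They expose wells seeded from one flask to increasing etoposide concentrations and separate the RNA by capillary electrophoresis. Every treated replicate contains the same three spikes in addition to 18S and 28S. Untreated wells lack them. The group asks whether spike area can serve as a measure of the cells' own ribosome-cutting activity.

Begin by testing the assayed cultures for Mycoplasma by PCR. The reason follows from how a trace forms.

Electrophoresis sorts RNA by length. Breaks at many positions therefore give a broad rise, while a spike requires many molecules of similar length. Clean cells under chemotherapy typically give the broad rise. Spikes could come from apoptotic cleavage, from bacterial rRNAs near 1.5 and 2.9 kilobases, or from host rRNA breaking differently during infection. Length alone cannot distinguish these sources.

Replication cannot distinguish them either, since every well inherits whatever lived in the flask. Nor can untreated wells, since the spikes may require both drug and infection.

Infection must therefore be checked directly and, if found, removed. Repeat the exposure with clean or cured and retested cells. Spikes giving way to diffuse signal implicate infection, while persistent spikes justify studying cleavage. This check matters because the effect is little explored across cell types.

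It also follows that spike area could miss the true response. Use (all abnormal area, including smear) / (28S + 18S areas), keeping boundaries constant and normalizing to matched controls.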